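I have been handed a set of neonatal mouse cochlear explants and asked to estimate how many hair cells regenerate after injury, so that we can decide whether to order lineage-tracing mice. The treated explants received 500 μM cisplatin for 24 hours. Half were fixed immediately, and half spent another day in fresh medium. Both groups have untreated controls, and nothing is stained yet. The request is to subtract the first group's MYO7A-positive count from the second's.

Hair cells can stay intact through this exposure while their MYO7A becomes barely detectable, probably because cisplatin inhibits protein synthesis. A day without drug brings most of the staining back. The subtraction could therefore suggest massive regeneration without a single new cell, and we would buy mice for nothing.

I need a count that works in unstained cell bodies. I'll add phalloidin, a nuclear dye and anti-cleaved caspase-3 to the MYO7A stain, and image from the bundles down through the supporting cells. Any bundle or cuticular plate over an intact nucleus will count as a hair cell. Fragmented or caspase-positive cells go in a dying column, once side views show that they belong to the hair cell layer.

Then I'll compare cells per 100 μm in matched basal regions at both times, keeping brightness as a separate measurement. If the structural count holds steady while MYO7A returns, the rebound gives us no reason to order the mice. I won't promise lasting survival or function, since this recovery has only been followed for a day.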